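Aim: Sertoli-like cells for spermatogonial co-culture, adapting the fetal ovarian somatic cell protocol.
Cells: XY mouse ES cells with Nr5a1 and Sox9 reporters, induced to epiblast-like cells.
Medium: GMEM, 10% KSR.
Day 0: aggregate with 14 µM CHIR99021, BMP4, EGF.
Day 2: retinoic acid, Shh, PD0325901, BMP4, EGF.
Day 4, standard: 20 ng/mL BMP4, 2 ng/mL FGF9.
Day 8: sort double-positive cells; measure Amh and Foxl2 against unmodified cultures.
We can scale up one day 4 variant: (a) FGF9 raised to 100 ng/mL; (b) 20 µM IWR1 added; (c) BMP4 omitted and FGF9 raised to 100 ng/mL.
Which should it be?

Your cells spend their first two days under strong Wnt activation, then two more being steered toward the gonadal lineage by a recipe developed to make ovarian cells. Around day 4 and after, they become progenitors that can take either supporting cell fate. Being XY helps only if Sry rises soon enough and strongly enough to establish Sox9, and that timing may be less reliable in an aggregate than in an embryo.

Think about what surrounds a cell in the middle of that aggregate. The CHIR was withdrawn on day 2, so little should remain, but early gonadal cells make their own Wnt4 and R-spondin 1. Those signals act between close neighbors and are replenished after every medium change. The resulting β-catenin activity opposes Sox9 and favors the granulosa program, even though no Wnt agonist appears in your day 4 recipe.

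Raising FGF9 is tempting because it reinforces Sox9 and antagonizes Wnt4. Its main role, however, is to maintain a Sertoli program that has already started. If β-catenin prevents that start, fiftyfold more FGF9 may chiefly expand undecided or off-target cells. Any PD0325901 lingering after the transfer would also blunt the early ERK response. Omitting BMP4 might remove some ovarian bias, but it leaves the local Wnt source in place and withdraws a signal that may still be supporting the Nr5a1-positive progenitors you need.

IWR1 stabilizes Axin and promotes β-catenin destruction, so it acts inside the cell regardless of which neighbor supplies the ligand. By day 4, the early Wnt requirement for mesoderm induction has passed, and the standard FGF9 remains available to reinforce Sox9. There is a risk that 20 µM reduces growth, but your day 8 sort will show the yield. Sox9 alone would not establish Sertoli identity, but gating with Nr5a1 and comparing Amh and Foxl2 already address that.

The ranking rests on mechanism, so it is not certain, but I would scale up (b), adding 20 µM IWR1 to the standard day 4 medium.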